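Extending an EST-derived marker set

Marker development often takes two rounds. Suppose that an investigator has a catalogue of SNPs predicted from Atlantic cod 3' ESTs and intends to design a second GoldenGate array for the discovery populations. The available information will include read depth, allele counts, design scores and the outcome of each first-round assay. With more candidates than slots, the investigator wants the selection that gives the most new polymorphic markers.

The key is to distinguish the two ways in which a contig can have given no marker. A failed assay produces no usable genotypes. A monomorphic assay works, but finds only one allele. After a failure, a second SNP from the contig gives a marker about half the time, much as an untried contig does, although assay failure is slightly more common. After a monomorphic result, the rate is about a third. Rejecting both classes sacrifices good candidates, while accepting both equally spends three assays on some markers where two would do.

Selection takes four steps.

1. Retain SNPs covered by at least four reads, with a minor allele frequency exceeding 25%.
2. Group their contigs by first-round outcome.
3. Allocate slots to untried and failed contigs without preference between them, always changing the SNP on a failed contig. Allow two assays for each marker wanted.
4. Use monomorphic contigs for required genes or remaining space, allowing three assays per marker.

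These allowances exclude candidates hand-picked by annotation, which need nearer four.

One untested explanation is that failure is local to the oligo site, whereas erroneous reads or a rare haplotype can generate several predictions on one contig. Another is that a monomorphic result merely identifies a shallow contig. The average ranking depends on neither.

The evidence extends only to one cod array, in discovery and nearby populations. For other species or platforms, deep RNA-seq or genomic discovery, or third attempts, compare markers per assay among the three classes, with roughly 150 assays in each. Disregard history if yields are alike, and retry failed contigs if they equal untried ones. If monomorphic contigs lag, match on depth, minor-allele read count and design score. Keep them last if the gap persists, and rank by those measures if it vanishes.

For the cod follow-up described here, take untried and failed contigs first and monomorphic contigs last.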